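To put new genes into Impatiens, researchers culture its bud clusters with Agrobacterium, which delivers the DNA. The customary two or three days achieve almost nothing, so the tissue appears resistant. Six or seven days work, for reasons that remain unknown. In general, an incubation time inherited from quicker material can conceal what slower material is able to do.

**Worked case**

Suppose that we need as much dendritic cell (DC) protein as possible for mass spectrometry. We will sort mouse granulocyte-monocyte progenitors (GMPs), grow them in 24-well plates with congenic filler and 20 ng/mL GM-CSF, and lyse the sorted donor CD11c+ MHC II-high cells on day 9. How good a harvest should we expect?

Day 9 comes from the familiar marrow protocol, which mainly collects the progeny of monocyte-dendritic cell progenitors (MDPs). Our GMPs stand where the buds stood, on another material's schedule. We should expect little protein, and would discard the cultures before their most productive period.

The plant cannot tell us how long to wait, which has to be measured. MDP-derived DCs peak by about day 7, whereas GMP-derived DCs peak after the second week, probably because they develop through several intermediates. Plan a 21-day culture, exchanging half the medium for fresh GM-CSF medium every three to four days. Harvest around days 16–21 by gentle pipetting, leaving adherent macrophages behind. Sort the donor MHC II-high DCs, and confirm that most carry CD32b before lysing them.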